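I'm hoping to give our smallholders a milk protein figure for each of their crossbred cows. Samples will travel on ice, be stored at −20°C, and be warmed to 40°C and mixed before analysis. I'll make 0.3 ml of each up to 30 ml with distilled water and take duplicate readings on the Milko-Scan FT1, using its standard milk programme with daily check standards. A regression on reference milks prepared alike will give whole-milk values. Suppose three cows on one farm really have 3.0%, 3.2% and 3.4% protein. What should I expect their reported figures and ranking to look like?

Chilling, freezing and rewarming can leave milk unevenly dispersed, but thorough mixing at 40°C usually keeps the resulting protein error small. The dilution needs closer attention. Infrared absorbance is roughly proportional to concentration, so a three- or sixfold dilution can reasonably be corrected with matching references. However, 0.3 ml made up to 30 ml is a hundredfold dilution.

The three milks would reach the instrument at 0.030%, 0.032% and 0.034% protein, only 0.002 percentage points apart. The standard programme is designed for whole milk, with repeatability of roughly 0.01 percentage points, and that noise does not shrink in proportion to the protein because the water background remains. Scaled back up, it becomes roughly one percentage point, against true steps of 0.2. Even a severalfold better performance would leave neighbouring cows unresolved. Duplicates reduce noise only by about 30%, and the regression can correct bias but cannot recover lost signal. Whole-milk check standards would pass throughout without revealing the problem.

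The reported figures should therefore be expected to bear little relation to 3.0%, 3.2% and 3.4%, with a ranking close to chance that changes on repetition. Direct rescaling could scatter them from roughly 2% to 4% or wider, while a regression fitted to noisy readings could pull all three towards the reference average. They should not be given to farmers. Collect about 30 to 50 ml per cow and run it undiluted. If volume is limiting, use 10 ml made up to 30 ml, validated against reference milks prepared alike.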